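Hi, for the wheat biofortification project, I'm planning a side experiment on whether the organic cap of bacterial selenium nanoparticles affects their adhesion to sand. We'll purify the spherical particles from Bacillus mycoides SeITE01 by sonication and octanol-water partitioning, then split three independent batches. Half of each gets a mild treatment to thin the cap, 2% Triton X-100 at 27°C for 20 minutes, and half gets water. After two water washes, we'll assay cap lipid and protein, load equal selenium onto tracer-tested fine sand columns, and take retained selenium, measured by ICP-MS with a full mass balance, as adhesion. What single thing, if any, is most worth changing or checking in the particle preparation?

Reading extra retained selenium as stronger adhesion requires both halves to reach the sand as comparable particles, differing only at their surfaces. Splitting each batch gives them the same starting size, but I need that to remain true after treatment and washing.

The tracer tests cover uneven packing, and the mass balance catches losses to tubing and vessels. Elemental selenium should barely dissolve under such mild conditions. The lipid and protein assays will show whether the cap was thinned. Residual Triton could alter attachment, though two washes should remove most of the free detergent, and any adsorbed remainder would at least be acting through the particle surface.

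The harder problem is that the cap is also what keeps these particles apart. Removing lipid and protein can weaken steric and electrostatic repulsion, and the washes, presumably by centrifugation, then press the particles together twice. The treated half could come back as clusters while the water control redisperses, though results differ between labs on whether detergent treatment enlarges these particles. Clusters settle faster, are intercepted more readily and, if they reach several micrometres, can lodge at grain contacts in fine sand. The treated column could then retain more selenium even if thinning had actually lowered the particles' affinity for sand. Modest aggregation could also push the result the other way by slowing diffusion to the grains.

Nothing in the current measurements would expose this. Equal selenium doesn't mean equal particle size or number, a dissolved tracer passes through gaps that trap clusters, and the mass balance closes whether particles stick or jam. All three batches could reproduce the same artefact.

Aggregation is the risk I'd spend the effort on. I'd compare the size distributions of both halves by dynamic light scattering after the final wash, in the column feed solution, at the start and end of a loading period. If they match and stay stable, I'd run the columns as planned. If the treated particles have grown, I'd ease the treatment until the sizes match before interpreting retention as adhesion.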